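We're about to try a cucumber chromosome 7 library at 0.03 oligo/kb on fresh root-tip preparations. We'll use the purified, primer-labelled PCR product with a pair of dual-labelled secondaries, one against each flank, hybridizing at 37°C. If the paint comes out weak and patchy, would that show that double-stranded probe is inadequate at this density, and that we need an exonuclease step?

Consider how much of that probe your detection can see. A duplex separates into two molecules whose tags are complementary, and so need different partners. Supply partners for only half the tags and you'll get a weak readout even when binding to the target is excellent.

Your two strands both reach the chromosome, carrying four different flanks between them. Your pair of secondaries lights two, giving up a theoretical 40% of the attainable signal. You could therefore blame the duplex for incomplete labelling, and take on an extra preparation for nothing.

Keep the PCR product and give it four secondaries, namely each flank sequence and its reverse complement, with the primers' fluorophore on both ends. Despite being able to pair in solution, they paint cucumber more brightly than two do. On the limited evidence available, exonuclease-generated probes covering both strands offer no clear further gain. Make a 10 µM premix, combine about 1 µL with 1 µL of probe in 18–20 µL of hybridization mix, and denature it all together before applying it overnight.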